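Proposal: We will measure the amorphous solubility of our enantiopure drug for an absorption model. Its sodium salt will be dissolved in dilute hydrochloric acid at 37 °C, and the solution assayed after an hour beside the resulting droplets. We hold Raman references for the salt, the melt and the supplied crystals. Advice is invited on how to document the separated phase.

Review: That phase will be identified against a short list of references, although it forms unaided and need not be on the list. When two things coincide in one measured property, the unfamiliar one gets the familiar name. In beer from infected malt, for example, an infection marker passes for a known plant compound because the two are isomers of equal mass.

Here an unreferenced polymorph could share the melt's band position, and even retain the droplets' shape. Crystals are less soluble, so your model would receive too low a value.

A matching band argues only against the crystals you measured. Please test order independently, examining wet droplets and sediment separately, early on and at the hour. Compare whole spectra, including 2850–3100 cm⁻¹, and look for second harmonic generation, which enantiopure crystals give and bulk amorphous material does not. Rotate the polarization before accepting a dark image. Report an amorphous solubility only if the whole spectrum matches and no order appears.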